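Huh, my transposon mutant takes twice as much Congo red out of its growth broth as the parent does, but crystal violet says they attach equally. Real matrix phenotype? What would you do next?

It could well be real. Congo red reports dye-binding material such as polysaccharide or amyloid, while crystal violet reports biomass that stays stuck after washing, so extra matrix need not improve attachment. I'd work in this order.

1. Rule out more cells or dye precipitation. Did the mutant's broth contain gentamicin to select for the transposon? It can precipitate Congo red, which then pellets with the cells and looks like binding. If so, spin cell-free dye broth incubated with and without it, look for a red pellet, and repeat the assay without antibiotic, which a stable insertion doesn't need. Grow three independent cultures of each strain without dye, wash, resuspend equal biomass in the same buffer with 40 µg/mL Congo red, and mix for an hour. Spin and read the supernatant at 490 nm alongside a cell-free dye control. Normalise to protein from a parallel pellet, since clumps distort OD. Also test filtered spent medium with dye, because acidification or secreted material can change the reading.

2. Look for matrix another way. Spot 5 µL on agar containing 40 µg/mL Congo red and 20 µg/mL Coomassie blue, and follow for two to five days at your assay temperature. Redder, wrinkled colonies, pellicles or faster settling in broth would support it. Calcofluor fluorescence or dispersal by cellulase would point towards cellulose.

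3. Give crystal violet a fairer chance. Sample at about 4, 24 and 48 hours, wash gently, and dilute any readings above the linear range. Photograph the wells first, because an overproducer's pellicle can leave with the wash.

4. Tie the phenotype to the insertion. Map it by arbitrary PCR or genome sequencing, then complement, with empty-vector controls. If that fails, make a clean deletion to check for polar effects or a second mutation.

If the hit is in an envelope gene, or the colonies are red but smooth, consider an altered cell surface that takes up more dye. Increased detergent sensitivity would favour that explanation.

The most convincing follow-up is to delete the suspected matrix synthesis gene in both backgrounds. If the binding difference disappears, you have a matrix phenotype, whatever crystal violet says.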